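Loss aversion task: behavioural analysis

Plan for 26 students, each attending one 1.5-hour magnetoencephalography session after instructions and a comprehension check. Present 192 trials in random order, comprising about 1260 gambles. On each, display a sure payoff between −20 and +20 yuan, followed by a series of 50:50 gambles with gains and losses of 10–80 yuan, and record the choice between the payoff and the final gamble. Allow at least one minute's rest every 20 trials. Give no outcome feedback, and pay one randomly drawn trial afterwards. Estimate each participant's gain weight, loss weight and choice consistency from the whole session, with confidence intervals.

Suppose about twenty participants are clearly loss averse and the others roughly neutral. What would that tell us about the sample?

Each participant supplies 192 choices for three parameters, since only the final gamble in each series is judged. Gamble expected values span −35 to +35 yuan, against sure payoffs of −20 to +20. Someone weighting losses twice as heavily as gains values an average gamble, 45 against 45, at about −22 yuan, but still meets plenty of attractive ones. Choices should therefore saturate only with extreme loss aversion. Rough uncertainty of 10 to 20 percent in the weight ratio would readily separate two from one, though not 1.1 from one.

Practice or fatigue could shift choices during the session. However, ninety minutes allows up to about 28 seconds per trial, including nine breaks, which is a moderate pace. Without feedback, and with one trial paid afterwards, there are no accumulating winnings or losses to chase. Random ordering spreads any drift across gamble values, so tiredness should mainly lower estimated consistency. A ratio drifting from 1.8 to 1.6 would pool to about 1.7 and leave the classification intact. Manufacturing clear loss aversion would require a large shift in the same direction in most participants, which is unlikely here.

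The result would show that about three quarters of these students weight losses more heavily than equivalent gains in this task, with real variation between individuals. The remaining six or so show no detectable asymmetry, which means approximate neutrality where their intervals are narrow. Whole-session estimates are a reasonable summary of their preferences at these stakes.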